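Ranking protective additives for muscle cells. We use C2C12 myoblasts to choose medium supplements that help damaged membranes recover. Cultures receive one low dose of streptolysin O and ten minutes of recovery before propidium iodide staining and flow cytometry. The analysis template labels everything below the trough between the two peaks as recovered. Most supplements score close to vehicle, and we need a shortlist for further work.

Everything below the trough includes faintly stained, still leaky cells, so the template can score partial and complete recovery alike.

1. Titrate toxin from 50 to 300 ng/ml, because light damage may mask differences.
2. Stop warm, calcium-supported repair on ice after one to two minutes, then stain. Longer waits let slower cultures draw level.
3. Anchor the gate at the 99th percentile of viable, toxin-free cells to capture slight uptake.
4. Rank supplements by dye exclusion where vehicle cultures start failing.
5. Confirm the ranking by microscopy, since this approach has had mixed results across labs.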